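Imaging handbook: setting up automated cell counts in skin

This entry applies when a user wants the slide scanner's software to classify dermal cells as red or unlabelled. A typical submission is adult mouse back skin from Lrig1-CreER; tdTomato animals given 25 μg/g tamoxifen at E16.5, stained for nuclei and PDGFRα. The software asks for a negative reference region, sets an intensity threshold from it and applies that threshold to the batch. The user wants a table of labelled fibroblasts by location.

1. Take the negative reference from uninduced skin of the same genotype, inspecting it first for leaky cells. Reticular dermis on an induced slide looks convenient because Lrig1 is considered an upper-lineage marker. However, efficient induction labels fibroblasts there, and a threshold set to exclude them will erase real signal across the batch.

2. Ask for a pilot litter and measure its labelling efficiency. Dose alone does not tell you how much recombination occurred.

3. Check the output against the appropriate pattern. Sparse induction marks mainly arrector pili and dermal papilla. With efficient induction, expect both of these, papillary dermis, numerous dermal sheath cells and reticular fibroblasts. The fat should be mostly negative, with occasional labelled Sca1+ cells. Disable any rule that rejects animals for reticular signal.

4. Outline each compartment. Give the sheath its own mask and separate mature adipocytes from adjacent stroma, so that neighbouring populations are not averaged together.

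5. Export reporter-positive PDGFRα+ cells divided by all PDGFRα+ cells for each compartment in each animal. Raw counts would confound labelling with cell density.

6. Verify deep cells with Sca1. Adult skin lacks Dlk1 protein, and CD26, although papillary in neonates, stains most adult reticular fibroblasts.

7. Batch samples by hair cycle stage. Current Lrig1 expression is rare in telogen but approaches half of fibroblasts in anagen.

8. Request extra controls for stronger claims. Separating lineages calls for an E16.5 Dlk1-CreER trace, which should remain in the lower dermis of adult telogen skin. Claims of migration or fate change need identically induced vehicle controls, because deep label occurs without treatment.

9. Count some reticular fields by hand, especially if younger skin is submitted. These expectations come from limited adult material without a controlled dose series. Treatments can also change them, and TGF-β inhibition may yield labelled adipocytes.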